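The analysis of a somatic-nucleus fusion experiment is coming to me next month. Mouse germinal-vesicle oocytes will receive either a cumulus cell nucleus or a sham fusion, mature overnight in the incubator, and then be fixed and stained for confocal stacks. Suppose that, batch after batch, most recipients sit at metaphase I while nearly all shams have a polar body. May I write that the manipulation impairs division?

Fused germinal-vesicle oocytes, an arrest and a confocal make me pause for a moment. When such oocytes are given a metaphase II spindle-chromosome complex, most stop short of anaphase during live recording, though they are free of that block when left unfilmed. If my numbers were going to come from movies, I would want incubator siblings before assigning blame.

But these cells will spend their entire maturation in the incubator. They will already be fixed when the laser first reaches them, so the microscope can't influence whether they divide. The design already compares unfilmed recipients with unfilmed shams, and I have no extra arm to request.

I'll code the slides, score polar bodies and chromosome configurations, and compare the fractions that divide within each batch. Working out how the added nucleus interferes can be a later project. If the counts come out as supposed, I'll write that the manipulation impairs completion of the first division.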